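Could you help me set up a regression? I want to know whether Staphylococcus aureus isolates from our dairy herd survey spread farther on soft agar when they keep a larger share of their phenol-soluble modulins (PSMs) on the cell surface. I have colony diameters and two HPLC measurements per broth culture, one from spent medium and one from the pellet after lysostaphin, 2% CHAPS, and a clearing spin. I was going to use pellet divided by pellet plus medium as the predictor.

Remeasure the pellet term before fitting anything. Digested cells yield less PSM than cells washed whole, possibly through adsorption to released proteins or lipids. Your numerator therefore represents neither the surface pool nor everything associated with the cells. The evidence is narrow, and you cannot assume that all isolates lose the same proportion, so even their ranking is uncertain.

1. Regrow independent cultures, pellet 5 ml of each, and save the medium.
2. Vortex the undigested cells in 300 µl of 6 M guanidine hydrochloride for 10 minutes, then collect the supernatant after 5 minutes at about 20,000g.
3. Confirm by SDS-PAGE that this wash has fewer bands than a lysate of equally many cells.
4. Quantify wash and medium against N-formylated standards. Divide each mass by culture volume × fraction carried forward × fraction injected.
5. Calculate surface share as wash / (wash + medium), expecting roughly 10–20%, and regress diameter on it, using one mean per isolate.

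Leave the old lysate values out of the model. Subtracting the washes from them will not give intracellular PSM either.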